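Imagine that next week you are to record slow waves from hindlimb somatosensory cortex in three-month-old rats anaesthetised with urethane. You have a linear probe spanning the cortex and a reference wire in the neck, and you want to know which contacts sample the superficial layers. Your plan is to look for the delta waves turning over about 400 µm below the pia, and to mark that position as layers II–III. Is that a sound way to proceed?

It is, and the fact to notice is the age of the rats. Had I said two weeks, we would have a problem. At postnatal days 14–16, excitatory currents in the upper and middle layers supply little of the delta wave, and it turns over far down, at around 750–900 µm, in layers IV–V. Anyone who called that point superficial would have the wrong layer.

But a three-month-old rat is an adult. Those currents contribute strongly, and they bring the reversal up to about 400 µm, within layers II–III. Your cortical area and anaesthetic are also the ones for which this landmark holds, so you have nothing to adjust.

At the rig, then, note which contact is at the pia. Take a stretch of clear slow waves and display the channels in depth order. Follow the large delta deflections downwards until their sign changes, which in an adult happens abruptly. Mark the contacts on either side of that change as layers II–III, and carry on with your recording.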